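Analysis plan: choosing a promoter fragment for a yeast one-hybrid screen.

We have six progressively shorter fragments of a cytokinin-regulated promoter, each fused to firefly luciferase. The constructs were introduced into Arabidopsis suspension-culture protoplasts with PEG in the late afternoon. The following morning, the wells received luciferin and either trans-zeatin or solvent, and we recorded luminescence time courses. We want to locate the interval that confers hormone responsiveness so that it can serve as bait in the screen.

The bait will be chosen from a repeat experiment read on the day of transfection. An overnight rest can conceal most reporter induction, so the existing curves could make a responsive fragment look inactive.

The likely cause is luciferase made before any hormone arrives. With background B and hormone-dependent signal S, fold induction equals 1 + S/B. A large B pushes that ratio toward one, and scaling wells to their starting values cannot restore it.

The repeat will proceed as follows.

1. We will transfect in the morning, define the last wash as hour 0, and hold the cells at about 25°C.
2. A positive control will include a type-B response regulator, which may raise background as well as response. Empty vector will equalize total DNA, since extra plasmid reduces reporter output.
3. At hour 6, each transfection will be divided into at least four mock and four treatment wells. We will add D-luciferin to 200 µM and read every 5 minutes for an hour.
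4. At hour 7, we will add trans-zeatin to 1 µM, or solvent, and immediately resume reading for up to 10 hours. Fast responses should peak after 1 to 2 hours.
5. After confirming that paired baselines agree, we will calculate the area under each post-treatment curve (AUC). Each fragment will be scored by AUC(treated)/AUC(mock) and AUC(treated) − AUC(mock).

Because this schedule rests on evidence from one culture, we will first try the longest fragment after 4, 6 and 8 hours and overnight. We will adopt the rest that best separates treatment from mock relative to replicate noise. If induction stays poor, qPCR of an endogenous target will show whether the cells respond at all.

An interval becomes a bait candidate when its removal reduces both scores under the validated schedule.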